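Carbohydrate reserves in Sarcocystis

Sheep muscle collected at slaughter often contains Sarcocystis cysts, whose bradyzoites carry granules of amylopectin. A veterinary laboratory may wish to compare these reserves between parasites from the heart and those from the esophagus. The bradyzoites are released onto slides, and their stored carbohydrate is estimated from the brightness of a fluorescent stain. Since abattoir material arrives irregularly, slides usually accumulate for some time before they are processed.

Most workers would reach for cold methanol, hoping to stop the carbohydrate from dissolving. Amylopectin granules, however, are already water-insoluble, and in Toxoplasma, methanol fixation and storage at −20 °C dull periodic acid–Schiff fluorescence. Relative patterns persist, but reserves look smaller.

Begin instead with 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, then refrigerate the slides in plain buffer at 4 °C. The supporting evidence is qualitative and may not extend to Sarcocystis, so try both treatments on one divided sample, imaging at equal exposure. Do not assume that buffer storage suits soluble glycogen.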